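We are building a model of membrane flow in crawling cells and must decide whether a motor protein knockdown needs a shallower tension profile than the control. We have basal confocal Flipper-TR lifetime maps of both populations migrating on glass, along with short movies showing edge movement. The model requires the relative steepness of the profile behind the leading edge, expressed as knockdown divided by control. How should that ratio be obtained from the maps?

Take the ratio of slopes fitted from about 3 to 10 µm behind the protruding edge, leaving out the border.

To see why, let d be distance from the outline. Adhered membrane behind a protrusion follows approximately a − G·d. Near the outline, a fraction f(d) of the signal apparently comes from unadhered membrane, which reads higher by Δ ≈ 0.25 ns. Thus:

τ(d) ≈ a − G·d + Δ·f(d).

Subtracting an interior value at distance L from the edge value gives G·L + Δ·f(0). The real gradient totals only about 0.2 ns, so the extra term can rival it. Because that term persists without protrusion, it would pull your ratio toward one if both populations share it.

However, f fades within roughly 1–2 µm, leaving a straight line. Average lifetimes in 0.5 µm distance bins, and set the exact cutoff where the pooled profile from retracting rears flattens. Fit each front over one common window, ending earlier if pooled profiles level off. Divide mean knockdown G by mean control G.

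The window has not been benchmarked, and thin lamellipodia may keep f above zero. Confirm that rear slopes are near zero and that starting 1 µm deeper barely changes G.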